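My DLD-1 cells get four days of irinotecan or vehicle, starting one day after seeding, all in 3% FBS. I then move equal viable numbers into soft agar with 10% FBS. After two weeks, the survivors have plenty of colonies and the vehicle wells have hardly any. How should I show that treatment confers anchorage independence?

Most people would divide treated counts by vehicle counts, but your denominator may be suppressed. Several days in low serum can nearly abolish colony formation, even when the agar contains 10%. The evidence is thin, so test your own line.

Repeat with vehicle and drug arms in both 3% and 10% FBS from seeding. Calculate colonies per viable cell plated, and subtract vehicle from treated at each level. Higher efficiency at both supports a broader gain. If survivors beat only the 3% control, irinotecan may simply have preserved something DLD-1 could already do.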